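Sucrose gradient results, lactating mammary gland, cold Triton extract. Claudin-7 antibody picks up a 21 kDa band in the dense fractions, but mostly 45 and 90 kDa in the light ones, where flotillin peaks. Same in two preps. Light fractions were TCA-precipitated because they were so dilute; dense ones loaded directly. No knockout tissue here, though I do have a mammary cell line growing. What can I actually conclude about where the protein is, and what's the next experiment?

You can say that a protein of claudin-7's size is in the dense fractions, but not yet that claudin-7 floats. The 45 and 90 kDa bands could be dimers and tetramers, but only those fractions saw TCA, which can aggregate membrane proteins. That is my leading explanation, followed by cross-reacting proteins concentrated by precipitation, then real oligomers. Some native claudin assemblies survive SDS, so a band that stays high without TCA could still be claudin-7.

1. Split a dense fraction and TCA-precipitate half, first diluting it to match the light fractions. If 21 kDa shifts to 45 and 90 kDa, the preparation is responsible.

2. Concentrate the light fractions without acid by diluting at least fourfold and pelleting at 100,000 g for an hour. Dissolve in reducing SDS buffer at 37°C for 30 minutes. Recovering 21 kDa would support a floating pool.

3. Include a blot without primary, since lactating gland is rich in immunoglobulin.

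4. If the upper bands persist, confirm your line expresses claudin-7, knock it down for 72 hours with two separate siRNAs beside a control, and process it identically. Probe the uncut membrane. Bands that fade are specific, whatever their size, though mass alone won't prove their composition. If the line lacks those bands, test the tissue with an antibody against another epitope.

For the final distribution, treat all fractions alike, load equal proportions and count every validated band. Even then, floating with flotillin shows detergent resistance, not residence in rafts in living cells. Use immunofluorescence on sections for location, where claudin-7 is often basolateral.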